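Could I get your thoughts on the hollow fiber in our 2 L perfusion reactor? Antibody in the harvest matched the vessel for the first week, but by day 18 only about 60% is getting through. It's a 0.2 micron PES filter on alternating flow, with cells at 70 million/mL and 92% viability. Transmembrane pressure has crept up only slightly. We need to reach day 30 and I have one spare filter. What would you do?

I'd plan to fit the spare around day 20 or 21. This looks like fouling by debris, DNA and protein, which often retains antibody with little pressure rise. Your first filter gave a clean week, and the second may foul faster at this density, so waiting a little shortens the stretch it must cover. Swap sooner if sieving falls below about 50%, pressure accelerates or your antibody degrades with time in the vessel.

Until then, measure paired vessel and permeate line samples daily, since the harvest bag lags. Confirm that the diaphragm completes its full stroke, because weak crossflow speeds fouling. Minimize antifoam, bleed to hold density steady or slightly lower, and trim the perfusion rate only if glucose and lactate allow. Avoid a big crossflow increase, which can create more debris.

You can also pause the permeate for 10 to 15 minutes with alternating flow running, or backflush gently with warm medium if the manufacturer permits, though any gain will probably be temporary.

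Have the spare wetted, integrity tested and sterile beforehand, then establish crossflow and ramp up the permeate over an hour or so. If it also fouls, keep going while flow and viability hold, and clarify the vessel contents on day 30 to recover the retained antibody.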